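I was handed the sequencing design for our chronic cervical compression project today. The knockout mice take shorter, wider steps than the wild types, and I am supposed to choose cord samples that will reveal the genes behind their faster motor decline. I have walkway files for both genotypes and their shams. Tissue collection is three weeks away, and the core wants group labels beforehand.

The label "faster motor decline" rests entirely on mice putting weight on their paws. Compression can make that painful, and this deletion could increase pain while sparing movement. I might then present protective genes as drivers of paralysis.

Before labelling anything, I need an independent motor ranking. At the endpoint I'll measure swim speed at 25–30°C, using uninterrupted stretches without wall contact, because water unloads the paws. I'll also give five days of slow rotarod training, 30 minutes daily, then average three trials at 3.5–35 rpm with a 500-second limit. Starting earlier might amount to rehabilitation. Each genotype gets compared with its shams, and if those all reach the limit, swimming must reveal any underlying difference.

I can't recover sensory baselines, but I can add von Frey and tail flick tests to the remaining walkway sessions. Weak mice may withdraw less, so I'll ask about recording sural-evoked dorsal horn potentials, comparing amplitudes and thresholds.

If knockouts perform worse, the label stands. If they perform better and are hypersensitive, I'll reverse it and treat guarding as likely but unproven.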